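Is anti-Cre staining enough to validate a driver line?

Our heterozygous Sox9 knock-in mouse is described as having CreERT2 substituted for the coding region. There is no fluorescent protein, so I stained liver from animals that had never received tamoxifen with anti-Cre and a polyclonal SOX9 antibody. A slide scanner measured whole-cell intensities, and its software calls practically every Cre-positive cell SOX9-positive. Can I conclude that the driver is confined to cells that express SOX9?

You first need to exclude the possibility that both antibodies bind the same molecule. A supposed replacement allele can leave native codons joined in frame to the inserted protein, whether that is Cre or GFP. If your polyclonal recognizes that piece, any cell making the driver will score as SOX9-positive.

Whole-cell intensities discard the best clue, so take single confocal planes of knock-in and wild-type liver. SOX9 should be nuclear, whereas CreERT2 is largely cytoplasmic without tamoxifen. SOX9 signal that mirrors cytoplasmic Cre is suspicious. Look at higher gain for faint nuclei as well.

Then amplify from the Sox9 5′ untranslated region into Cre, sequence the product, and check its translation against the immunogen. If there is a fusion, stain SOX9-negative cells transfected with it, using plain CreERT2 as a control.

If the fusion stains, your scanner overlap says nothing about fidelity, although the mouse may be fine. Repeat with an antibody against a SOX9 region absent from the fusion. If the driver contains no SOX9 epitopes and staining matches wild type, keep your counts.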